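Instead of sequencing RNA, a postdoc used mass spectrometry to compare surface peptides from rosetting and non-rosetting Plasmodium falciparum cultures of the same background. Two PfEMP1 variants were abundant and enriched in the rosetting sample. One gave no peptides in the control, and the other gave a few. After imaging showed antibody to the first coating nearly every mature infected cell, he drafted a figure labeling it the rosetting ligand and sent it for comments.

The label is premature. Peptides and images, like var transcripts, establish expression without establishing function. A passenger sharing cells with the adhesin could be exclusive to the rosetting culture and coat nearly every infected cell. A few control peptides do not eliminate the rival.

He should assay both NTS-DBLα domains side by side for erythrocyte binding, test IgG against each for rosette disruption, and include unrelated-variant controls. The label belongs where both results agree with surface staining. Dual display remains poorly established, so he should also image cross-adsorbed antibodies in two colors.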